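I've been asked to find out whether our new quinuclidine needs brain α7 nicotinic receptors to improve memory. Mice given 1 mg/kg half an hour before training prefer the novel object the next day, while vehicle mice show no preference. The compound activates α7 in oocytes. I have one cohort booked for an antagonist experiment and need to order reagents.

I should pick the blocker by measured brain occupancy, starting with NS-6740. At 10 mg/kg subcutaneously, I expect around 98%. The same dose of methyllycaconitine may give only around 16%, leaving a negative result uninterpretable.

Those figures are lightly documented and experience elsewhere is mixed, so I'll first check forebrain radioligand binding in satellite mice on our schedule. The percentage drop in specific binding from vehicle gives occupancy. If it is nearly complete, I'll inject NS-6740 ten minutes before our lowest dependable dose, adding blocker-only and reference-agonist controls.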